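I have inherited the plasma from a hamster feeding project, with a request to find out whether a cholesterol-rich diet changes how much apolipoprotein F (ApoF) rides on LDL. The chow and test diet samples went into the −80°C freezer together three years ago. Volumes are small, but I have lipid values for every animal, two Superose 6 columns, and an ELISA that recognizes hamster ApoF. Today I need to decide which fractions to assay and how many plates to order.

Three years at −80°C is what shapes my plan. In human plasma, storage that long strips most ApoF from LDL and leaves it eluting around 96 kDa, while the 470 kDa HDL-associated pool seems to stay put. If hamsters are similar, testing LDL alone could erase a diet effect.

I will therefore order enough plates to cover everything from before LDL to beyond albumin. I can pool animals with similar lipids within each diet, count each pool once, and load 250–500 µL. Cholesterol will locate LDL, and standards will locate 96 kDa. I will total concentration times volume between valleys, **add the LDL and 96 kDa amounts**, and divide by the load volume, leaving the HDL-associated pool aside.

The human evidence is sparse, and I cannot assume it transfers. I need fresh hamster plasma, ideally from both diets, to see whether the small peak is absent and the HDL-associated share is comparable. If fresh plasma already has that peak, I cannot credit it all to LDL. If those checks pass and column recovery is around 90% or better, I will report the sums as reconstructed estimates.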